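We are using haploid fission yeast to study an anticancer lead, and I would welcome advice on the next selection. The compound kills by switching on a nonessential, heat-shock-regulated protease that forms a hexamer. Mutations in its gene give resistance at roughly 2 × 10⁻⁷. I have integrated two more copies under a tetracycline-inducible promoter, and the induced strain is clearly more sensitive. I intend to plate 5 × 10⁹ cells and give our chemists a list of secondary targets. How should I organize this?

A quick list would probably credit new targets with resistance caused by the protease you already know. A missense change that disrupts assembly can leave a subunit able to bind normal partners and hold them in inactive complexes. One mutated copy may then protect the cell despite two intact ones. Your increased sensitivity shows that the inserts function, but it does not show that they hide such mutations.

1. Find out which locus supplies the protein during treatment. Quantify it in the original and modified yeast with no additions, inducer only, compound only, and both. If the compound triggers the heat-shock promoter, native output could dwarf both inserts.

2. Assume for now that the frequency has not fallen. Your planned selection would give 5 × 10⁹ × 2 × 10⁻⁷, or about 1,000 colonies. Begin instead with several independent cultures of each strain, at roughly 10⁷ to 10⁸ cells per plate.

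3. Determine minimal inhibitory concentrations over many doubling dilutions. Use around 10⁴ cells per well, far below the five million in which you would expect one mutant. Tentatively assign strong resistance to the most productive locus. Modest resistance may simply mark a mutation in a weaker copy, so it is no proof of another target.

4. Sequence all three genes and their promoters with locus-specific primers in representatives of every resistance level. Send only isolates with no changes for whole-genome analysis, and expect few or none.

5. Purify a missense variant and titrate it into a constant amount of normal protease, from equal amounts to a fourfold excess. Loss of compound-stimulated activity, absent with an unrelated protein, supports dominance. Tag the two forms differently and look for mixed complexes on native-gel immunoblots.

This reasoning rests on limited bacterial evidence, so your small selection is the real test. If the frequencies match, rethink the strain before expanding. Balancing the promoters is an unproven remedy, since weakly expressed copies can also give resistant mutants.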